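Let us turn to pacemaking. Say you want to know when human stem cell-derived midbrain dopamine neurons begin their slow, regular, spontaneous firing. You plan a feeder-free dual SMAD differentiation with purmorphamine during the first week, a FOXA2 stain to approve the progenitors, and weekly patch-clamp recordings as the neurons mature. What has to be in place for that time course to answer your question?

You have to know which cells you are patching. If a neuron fails to fire regularly, is it young, or is it another kind of neuron? Your FOXA2 stain leaves that open, because enough Hedgehog stimulation for FOXA2 can be too little for the midbrain marker EN1. There is at least one human line in which carrying purmorphamine on through patterning raises EN1 markedly, to roughly half the cells at day 13. Meanwhile FOXA2, LMX1A and OTX2 sit at the same high percentages.

So stain for all four before you pull a pipette. If EN1 is the lone weak marker, give sister wells either your normal exposure or 2 µM purmorphamine until patterning finishes, with no other differences. On day 16, ask what share of all nuclei carry both EN1 and LMX1A.

That tells you about progenitor identity. A gain in mature neurons has not been shown, so still fill your recorded cells and stain them for TH. If extension improves co-expression, spares FOXA2 and OTX2, and repeats twice more, build your recording series on it.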